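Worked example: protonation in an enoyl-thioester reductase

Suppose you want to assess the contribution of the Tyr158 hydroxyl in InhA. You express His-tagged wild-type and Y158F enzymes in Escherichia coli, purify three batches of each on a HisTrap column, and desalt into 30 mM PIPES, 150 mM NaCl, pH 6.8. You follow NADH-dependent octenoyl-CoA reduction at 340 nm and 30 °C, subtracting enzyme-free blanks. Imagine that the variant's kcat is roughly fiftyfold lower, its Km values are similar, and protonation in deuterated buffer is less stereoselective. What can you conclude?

The main alternative to consider is that Y158F damages the protein, so that the slower rate says little about the hydroxyl itself. For misfolding alone to explain the result, about 98% of each batch would have to be inactive. The remaining normal molecules would give similar Km values, but they would also protonate with normal stereoselectivity. Your altered stereochemistry shows that the molecules turning over handle the intermediate differently.

A rearranged active site is harder to exclude strictly, but replacing tyrosine with phenylalanine keeps the ring and removes just one oxygen. Similar Km values, although they are not binding constants, argue against serious disruption. A shifted water molecule or a more mobile enolate is quite possible, but such local changes are part of what losing the hydroxyl means.

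You might also wonder whether host FabI supplies the residual activity. With comparable turnover, it would need to be present at around the percent level after nickel purification in all three batches. That is unlikely for an untagged host protein beside an overexpressed one, and a trace of normal reductase would not readily explain poorer stereocontrol. If any were present, the true defect would be larger still.

You can therefore conclude that the Tyr158 hydroxyl contributes substantially to catalysis and helps control which face of C2 is protonated, with little effect on apparent substrate affinity. The fiftyfold drop corresponds to about 2.4 kcal/mol, or 10 kJ/mol, in apparent activation free energy at 30 °C. The hydroxyl is not essential, since turnover continues, probably with solvent supplying the proton less selectively. The results fit a role as the proton donor, but they also fit a role in positioning and stabilising the enolate or orienting a donating water, so describe it as important for efficient, stereoselective protonation without claiming direct proton transfer.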